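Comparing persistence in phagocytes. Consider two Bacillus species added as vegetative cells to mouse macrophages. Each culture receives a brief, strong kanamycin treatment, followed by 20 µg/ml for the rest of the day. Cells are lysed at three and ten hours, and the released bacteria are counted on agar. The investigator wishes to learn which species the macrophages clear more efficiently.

Taking these counts at face value could credit macrophages with killing done by kanamycin. Pinocytosis brings the drug inside, where prolonged exposure can deplete the more sensitive species even at concentrations nearly harmless in medium. Identical treatment therefore gives unequal bias.

Instead, follow the brief kill with three thorough washes and incubate without any antibiotic. Calculate survival as final divided by baseline colony counts. Plate supernatants after washing, at intervals and before lysis, and accept the ratio only when extracellular bacteria remain a small fraction of each well's total.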